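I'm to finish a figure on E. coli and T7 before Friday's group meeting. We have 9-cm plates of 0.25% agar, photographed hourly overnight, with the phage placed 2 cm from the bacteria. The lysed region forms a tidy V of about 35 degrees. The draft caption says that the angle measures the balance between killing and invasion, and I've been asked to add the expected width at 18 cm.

That V may not exist at 18 cm. Unused attractant inside it pulls the surviving fronts toward each other, and they can join, leaving a thin infection that keeps pace with them. Our dishes stop before that would happen. I'll rerun from the corner of a 24-cm plate under mineral oil, filming for two days, and quote a width only once it plateaus and infection speed matches front speed. Any supporting simulation needs a multistage latent period and attractant distinct from nutrient, or it will simply endorse the V.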